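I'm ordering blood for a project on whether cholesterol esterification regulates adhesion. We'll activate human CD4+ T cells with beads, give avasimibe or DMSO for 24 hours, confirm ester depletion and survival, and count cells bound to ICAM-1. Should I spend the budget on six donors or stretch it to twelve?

That depends on what each donor can tell you, and at present a single drug carries the whole inference. Extra samples reduce scatter, but a drug's unintended action recurs in every sample.

In your cells, avasimibe also suppresses glucosylceramide synthase, raising membrane ceramide and depleting hexosylceramide. Should adhesion respond to those lipids, twelve donors would only make you more confident in the wrong explanation.

I'd start with six and split each four ways: DMSO, avasimibe, pactimibe and eliglustat. Pactimibe blocks esterification but spares the synthase, so give it at a non-toxic dose matching avasimibe's ester depletion. Eliglustat selectively blocks the synthase. Spend the savings on measuring plasma membrane ceramide and hexosylceramide. Then use the variation among those donors to size the comparison your claim needs, which is whether pactimibe reproduces the effect, with sphingolipids unchanged, while eliglustat does not.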